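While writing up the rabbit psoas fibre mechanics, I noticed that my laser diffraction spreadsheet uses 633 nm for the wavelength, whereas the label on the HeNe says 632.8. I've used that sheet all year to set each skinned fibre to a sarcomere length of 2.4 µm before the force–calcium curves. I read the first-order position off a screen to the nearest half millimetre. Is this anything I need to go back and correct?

No, there's nothing to correct. The calculated sarcomere length scales with wavelength, so rounding 632.8 to 633 nm changes it by about 0.03%, or less than 1 nm at 2.4 µm. That is far below your reading precision and much too small to affect the force–calcium curves.

Give the wavelength as 632.8 nm in your methods, keep the sarcomere length as 2.4 µm, and carry on writing.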